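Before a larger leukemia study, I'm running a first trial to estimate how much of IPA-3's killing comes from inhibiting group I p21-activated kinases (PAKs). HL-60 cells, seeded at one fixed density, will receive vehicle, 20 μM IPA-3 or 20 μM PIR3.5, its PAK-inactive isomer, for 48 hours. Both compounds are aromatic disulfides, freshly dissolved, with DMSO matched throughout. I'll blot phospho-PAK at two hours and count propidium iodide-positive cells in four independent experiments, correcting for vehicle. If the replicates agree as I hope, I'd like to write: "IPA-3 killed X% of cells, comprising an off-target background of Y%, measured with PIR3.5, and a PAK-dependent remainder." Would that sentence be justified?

The proposed sentence subtracts the killing by PIR3.5 from the killing by IPA-3. This requires that PIR3.5 inflict the same off-target damage as IPA-3, and that this damage add to the effect of PAK inhibition.

Solvent, seeding density and compound age are matched, so they do not explain a difference. Propidium iodide misses cells that have disintegrated, which could distort the percentages, but even perfect counts would leave both requirements untested.

The compounds themselves need closer examination. IPA-3 inhibits PAK covalently through its disulfide, a group that can also react with glutathione and other protein thiols. PIR3.5 shares that group, but its position relative to the rings and hydroxyls differs. Such changes can alter thiol reactivity, survival in medium and entry into cells. Indeed, whatever makes PIR3.5 inactive against PAK could also make it less active against other targets. Equal concentrations therefore do not establish equal off-target damage.

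Suppose IPA-3 kills 60% and PIR3.5 kills 10%. The 50-point gap could reflect PAK inhibition, or it could arise entirely from greater thiol stress. The phospho-PAK blot cannot separate these explanations, because IPA-3 could inhibit PAK while killing by another route. Four concordant experiments would make the gap precise without identifying its cause.

Additivity is also uncertain. If PAK inhibition kills only cells already under thiol stress, the deaths cannot be divided into two separate shares.

The sentence would therefore not be justified. The trial can run as designed, with the result reported as: "IPA-3 killed X% of cells and its PAK-inactive isomer killed Y%; the contribution of PAK inhibition to this difference remains undetermined." Before the larger study relies on that mechanism, it should be tested by asking whether an IPA-3-resistant, active PAK rescues the cells.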